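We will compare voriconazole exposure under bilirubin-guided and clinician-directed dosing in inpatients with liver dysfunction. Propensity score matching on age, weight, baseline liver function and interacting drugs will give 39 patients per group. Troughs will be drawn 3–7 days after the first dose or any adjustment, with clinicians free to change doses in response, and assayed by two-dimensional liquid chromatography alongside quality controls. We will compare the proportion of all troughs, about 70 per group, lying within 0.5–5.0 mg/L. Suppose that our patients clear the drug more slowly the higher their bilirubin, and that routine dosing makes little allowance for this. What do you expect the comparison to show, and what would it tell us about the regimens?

If clearance falls as bilirubin rises, routine doses will accumulate in the more jaundiced patients and push many troughs above 5.0 mg/L. Bilirubin-guided dosing reduces the dose in precisely those patients. The target window spans a tenfold range, so a sensible reduction should seldom take them below 0.5 mg/L.

Pooling troughs does count some patients more than once, which raises the question of whether a few heavily sampled people could produce the difference. However, 70 troughs from 39 patients is only about 1.8 each, and sampling is equally frequent in both groups. Assuming a within-patient correlation of about 0.5, confidence intervals should be roughly 20% wider, which would matter only for a borderline result. Repeat troughs also tend to follow dose corrections, moving values into range and helping the group that started worse. They are therefore more likely to narrow the gap than to create it. Matching on baseline liver function makes the groups comparable on the main determinant of clearance here.

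I expect a higher proportion of troughs within 0.5–5.0 mg/L under bilirubin-guided dosing, mainly because fewer exceed the upper limit. That would indicate that allowing for bilirubin matches dose to clearance better than routine practice does, and achieves target exposure more reliably in patients with liver dysfunction.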